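To measure how well a bacterial restriction system excludes foreign DNA, one commonly deletes its whole locus. However, losing the locus's methylating enzyme can awaken a silenced nuclease that attacks incoming methylated DNA. Plasmids still fare badly, and the deleted defence appears to have done little.

Cell biologists face a related difficulty when deleting a motif stops a protein both entering the nucleus and joining a partner there. Adding an import signal elsewhere can restore both, even though the motif contributes to association, possibly because the similar signal stands in for it.

In each case, an outcome that persists without a component conceals what that component normally does.

**Worked case**

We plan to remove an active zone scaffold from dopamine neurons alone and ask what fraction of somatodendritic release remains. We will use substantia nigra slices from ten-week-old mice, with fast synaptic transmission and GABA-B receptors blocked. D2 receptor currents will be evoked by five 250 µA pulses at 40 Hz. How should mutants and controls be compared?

This design also removes one contributor and reads a final output, which any substitute will prop up. The scaffold corresponds to the locus or motif, and the current to DNA exclusion or partner binding. The substitute, known from pharmacology, is input from norepinephrine axons, which the electrode excites and whose transmitter activates D2 receptors. Uncorrected, it would be mistaken for scaffold-independent release. Unlike the awakened nuclease or added signal, it operates in controls too, so both groups need treatment.

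Although this input is a minor part of the control current, it can be about half of the mutant's. Stimulating once a minute, average three baseline peaks. Apply the α2 agonist UK14,304 at 1 µM for about eight minutes to suppress the axons, and average three more. Confirm reversal with 1 µM idazoxan, an α2 antagonist, to exclude rundown. Then report, beside the raw ratio, 100 times the mean mutant amplitude in UK14,304 divided by the corresponding control mean.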